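When copper-catalyzed azide-alkyne click chemistry fails on a metal-binding peptide such as caspofungin, it is natural to blame the free amines and expect Boc protection to solve the problem. Protection does not ensure coupling. Propargyl caspofungin with free amines can give no triazole with fluorescein azide, and the Boc-protected form can still give none without a copper ligand, although the conditions under which they fail are less certain. With 2,2′-bipyridine added, the protected alkyne couples in good yield.

One possible explanation is that the peptide sequesters copper even after protection. This isn't proven, and bipyridine may simply dissolve, stabilize and accelerate an otherwise weak copper(I) catalyst. Don't assume that a substrate's known metal binding predicts whether it needs a ligand.

Include bipyridine from the start. For protected caspofungin, it can take the reaction from no product to an isolated yield of roughly three quarters. Dissolve the Boc-protected alkyne at about 8 mM in DMF with two equivalents of fluorescein azide, then add catalytic copper(I) iodide, 2,2′-bipyridine and sodium ascorbate. The exact loadings aren't established, but 0.2, 0.2 and 0.4 equivalents respectively are a reasonable starting guess. Whether heat is needed is unclear, so follow conversion by LC-MS, allowing four hours at room temperature or two hours at 60°C.

The benefit is known for Boc-protected propargyl caspofungin and fluorescein azide, with copper(I) iodide in DMF at a scale of a few micromoles. The same recipe is the place to start for other echinocandins and similar peptides, although its success with other substrates, azides, copper sources or solvents isn't established. Don't assume that bipyridine makes Boc protection unnecessary, either. Many ordinary alkynes couple well without an added ligand, and a ligand-free procedure that already works on your substrate is still right to use.

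Results differ between labs, so check the effect on your own material. Alongside your first small bipyridine reaction, run a tiny one at the same temperature that is identical except for omitting the ligand, and compare them by LC-MS after two to four hours. A better result with bipyridine supports keeping it, but does not prove copper sequestration.

When you plan a copper-catalyzed click reaction on caspofungin or a similar peptide, put bipyridine in the first attempt, even if the amines are already protected.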